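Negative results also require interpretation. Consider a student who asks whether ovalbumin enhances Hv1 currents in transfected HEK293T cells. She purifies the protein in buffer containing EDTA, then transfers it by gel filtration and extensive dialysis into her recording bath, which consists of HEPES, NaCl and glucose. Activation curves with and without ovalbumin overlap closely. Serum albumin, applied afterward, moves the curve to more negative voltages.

A chelator can conceal an Hv1 activator when it is present outside the cell during recording, because it has already shifted gating in the same direction. This student's EDTA was removed beforehand, and her bath contains none. The serum albumin response confirms that further activation was possible. She should therefore take the overlapping curves at face value. She fits each with a Boltzmann function, calculates the paired difference in midpoint with its confidence interval, and reports that ovalbumin did not detectably activate Hv1 at the concentration tested.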